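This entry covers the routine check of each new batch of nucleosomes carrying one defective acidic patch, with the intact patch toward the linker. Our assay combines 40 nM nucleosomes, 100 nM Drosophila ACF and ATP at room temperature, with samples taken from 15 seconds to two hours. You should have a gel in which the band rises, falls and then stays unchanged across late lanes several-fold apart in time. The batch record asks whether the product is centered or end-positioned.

1. Compare the concentrations. When ACF is scarcer than these nucleosomes, a lingering centered intermediate can mimic the product, requiring about 90 hours of sampling and an excess-enzyme reaction. Here ACF is already in excess and both phases are visible, so the standard course suffices.
2. Quantify each band, including free DNA, relative to its lane total, because loading varies.
3. Record the product as end-positioned, because the band has come back down and settled. Leave the particular end unspecified, since identifying it requires histone-DNA cross-linking.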